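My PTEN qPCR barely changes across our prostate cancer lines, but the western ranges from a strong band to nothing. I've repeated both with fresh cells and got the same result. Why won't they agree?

Both results may be right, because prostate lines often lose PTEN protein through mutations that leave detectable RNA. LNCaP, for example, carries a frameshift. However, a flat qPCR across the whole panel makes me suspect your primers also amplify PTENP1, the closely related processed pseudogene, from RNA or contaminating genomic DNA.

Run DNase-treated RNA with no-RT controls, check the primers in Primer-BLAST, and sequence the product. If it includes PTENP1, redesign over PTEN-specific bases, since spanning an exon junction won't exclude it. PC-3 makes a useful negative control if your amplicon lies within its homozygous deletion, with DU145 as a positive.

If the assay is specific, look up each line's mutations in DepMap. For unexplained lines, test protein turnover with a cycloheximide chase. Use the western plus phospho-AKT to judge functional loss.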